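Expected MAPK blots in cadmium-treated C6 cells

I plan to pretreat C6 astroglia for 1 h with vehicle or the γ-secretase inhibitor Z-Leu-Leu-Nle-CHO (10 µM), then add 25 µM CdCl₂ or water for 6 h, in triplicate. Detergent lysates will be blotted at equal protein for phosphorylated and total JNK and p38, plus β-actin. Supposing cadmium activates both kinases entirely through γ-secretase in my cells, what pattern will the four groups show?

Z-Leu-Leu-Nle-CHO is a peptide aldehyde that differs from the proteasome inhibitor MG132 only in having norleucine in place of the last leucine. It inhibits γ-secretase, but it also blocks the proteasome at low micromolar concentrations or below. Proteasome inhibition causes damaged proteins to accumulate and typically activates JNK and p38 within hours.

Could that side effect be large enough to matter here? At 10 µM for a total of 7 h, both the dose and the time are sufficient, and it pushes phosphorylation up, against the decrease you are looking for. Cadmium also damages proteins, adding to the load.

Vehicle plus water should therefore give low phospho-JNK and phospho-p38, and cadmium alone should raise both. The inhibitor alone will probably raise both as well. With inhibitor plus cadmium, they will probably stay high, possibly matching or exceeding cadmium alone, although the exact levels cannot be predicted. Total JNK, total p38 and β-actin should remain roughly constant unless many cells die.

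You are thus unlikely to see a return to baseline even if cadmium acts entirely through γ-secretase, and you could wrongly reject a correct hypothesis. Use a more selective inhibitor such as DAPT, confirm that it blocks Notch or APP cleavage, and support it with presenilin or nicastrin knockdown. An MG132 arm and a ubiquitin blot would reveal the proteasome contribution. With selective inhibition, your hypothesis predicts high phosphorylation only in the cadmium-alone group.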